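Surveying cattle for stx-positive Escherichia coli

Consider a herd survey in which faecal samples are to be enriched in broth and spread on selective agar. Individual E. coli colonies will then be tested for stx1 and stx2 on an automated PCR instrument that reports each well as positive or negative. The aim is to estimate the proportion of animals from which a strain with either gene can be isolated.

A positive well shows that template entered the reaction. Assigning the gene to the isolate requires evidence that it is about as abundant as in a known carrier, or that it is in the genome sequence.

The reason for care comes from coagulase-negative staphylococci. In those bacteria, weak enterotoxin gene bands of correct sequence can arise from template three to six or so orders of magnitude below carrier levels. Some traces are still measurable after five single-colony passages, so purification followed by amplicon sequencing overcounts carriers. A survey of E. coli should allow for the same possibility.

Begin with fresh extracts from a few positive isolates. Run duplicate qPCRs on 100 ng of DNA for the relevant stx gene and a single-copy chromosomal gene. The staphylococcal reference, tufA, needs care here because E. coli also has the nearly identical tufB, so a gene such as gyrB is more convenient. Include DNA from a verified carrier and a noncarrier, an extraction blank and a no-template control. Target signal in any negative calls for cleaning the workflow and repeating the run. Each isolate's reference gene must also amplify normally.

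For assays that approximately double their product each cycle, calculate:

D = (target Ct − reference Ct) for the isolate − (target Ct − reference Ct) for the carrier

Relative abundance = 2^(−D)

Abundance near or above one supports carriage. In staphylococci, a D of about ten or more, or an undetectable target, identifies a noncarrier, and intermediate isolates are retested from several single colonies. Whether E. coli divides so sharply has yet to be shown. Use those categories as a starting point, and check them by sequencing genomes from a few high, low and intermediate isolates before testing the remaining positives.

For the herd estimate, count an animal only when one of its isolates has stx at carrier abundance or in its genome sequence.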